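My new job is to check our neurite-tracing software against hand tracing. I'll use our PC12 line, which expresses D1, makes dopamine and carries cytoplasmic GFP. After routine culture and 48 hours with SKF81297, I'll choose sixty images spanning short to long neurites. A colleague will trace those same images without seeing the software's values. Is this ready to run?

Biased hand tracing is the usual objection, but my colleague will be blind to the automated values. What catches my eye is that I'm supplying a signal the cells can provide themselves, which raises baselines and confuses credit. Plant extracts can likewise insert an unnatural amino acid into protein without the enzyme added for the purpose, probably because native enzymes substitute.

These cells will indeed grow some neurites unaided, apparently through their own dopamine. To measure the agonist's effect, I would grow them in the blocker haloperidol, wash, and assay under reserpine to deplete dopamine.

However, I'm comparing two measurements of the same image. A neurite has the same length whatever prompted it, and no untreated baseline enters the calculation. The plan is ready. I'll culture and treat as written, pair the two lengths for each image, and plot their difference against their mean.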